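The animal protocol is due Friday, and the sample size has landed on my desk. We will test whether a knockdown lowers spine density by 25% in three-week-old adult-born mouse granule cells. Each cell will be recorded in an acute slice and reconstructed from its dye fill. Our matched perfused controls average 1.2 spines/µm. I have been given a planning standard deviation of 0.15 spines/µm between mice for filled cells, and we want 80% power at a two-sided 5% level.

These counts will come from young neurons that have been sliced, patched and filled before fixation. Such cells can end up with only a little over half the density seen after perfusion, even when brightly labeled. The reduction appears roughly proportional across groups, so our percentage effect should carry over better than its absolute size.

Taking 25% of 1.2 would give me a difference of 0.30. Instead, I should predict filled controls at 1.2 × 0.56 = 0.67, making the difference about 0.168 spines/µm.

Mice per group are approximately 15.7 × (SD/difference)². The larger difference gives 4, whereas the smaller gives 13, before a small-sample allowance of about one more. I could easily have requested a third of what we need.

The 0.56 is weakly supported, so I will also tabulate factors of 0.4 and 0.75, noting that our protocol could fall outside them. A pilot with standardized timing and fixation will supply our own filled-to-perfused ratio and standard deviation. Provisionally, I will request 14 mice per group, all prepared by filling.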